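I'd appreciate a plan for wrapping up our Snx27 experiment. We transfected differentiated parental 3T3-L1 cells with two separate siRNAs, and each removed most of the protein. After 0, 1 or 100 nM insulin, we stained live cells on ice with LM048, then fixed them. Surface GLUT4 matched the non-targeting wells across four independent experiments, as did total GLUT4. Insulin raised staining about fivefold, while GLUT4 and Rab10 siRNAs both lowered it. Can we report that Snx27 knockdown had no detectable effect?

Yes, report it, using the ordinary comparison with your non-targeting control. A negative like this needs extra qualification when it comes from an added, tagged GLUT4, because such reporters can look healthy while missing knockdown effects on the native transporter. You stained parental cells with LM048, so you have already measured endogenous GLUT4 in cells without a reporter. There is no second line to compare.

For each experiment and insulin dose, divide the surface signal for each siRNA by the matching non-targeting signal. Report the mean ratio and its confidence interval, treating the four independent experiments as your replicates. Present total GLUT4 alongside it, together with the depletion blots. Include the GLUT4 siRNA wells, which support antibody specificity, and the Rab10 wells, which show that the assay detects a trafficking defect.

Then state that this degree of Snx27 depletion did not detectably alter surface GLUT4 under your conditions. The intervals show how large an effect you could have missed. As with any knockdown, residual protein or redundancy remains possible, so avoid claiming that the gene has no role.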